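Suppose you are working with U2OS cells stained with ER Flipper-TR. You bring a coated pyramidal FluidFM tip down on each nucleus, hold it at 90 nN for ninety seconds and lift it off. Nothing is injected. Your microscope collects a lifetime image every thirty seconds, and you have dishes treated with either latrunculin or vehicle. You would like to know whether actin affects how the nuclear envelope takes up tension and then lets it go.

Which way will the lifetime move when you lift the tip? Most of you will say down, and reach for a decay curve. With this probe, expect it to go up, above the indented value, in the envelope, the ER and the contact site. Slow recovery could keep a signal high, but it could not raise it. Withdrawal probably stresses the cell a second time. Perhaps membrane drags on the tip, although that is untested, and antifouling coating does not prevent the rise.

So your most useful move is to change the probe. Take a sharpened cylinder of similar stiffness, with a one-micrometer aperture and a fifty-degree bevel. It loads the contact site more and the ER less, and on removal the signal holds steady or slips a little. It can also reveal an effect of actin disruption that a pyramid conceals.

Begin with a force series, approaching at one micrometer per second. Cylinders puncture at roughly 10 to 50 nanonewtons, sometimes with a dip in envelope lifetime. Pyramids need about 50 to 100 and may show no dip. Regard 150 as penetrating.

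Then fix your hold time and retraction speed. Image before contact, all through the hold, immediately after withdrawal and about five minutes on. Your thirty-second frames are fast enough.

Keep the three regions separate, because the envelope alone looks similar under either tip during indentation. Fit a two-exponential reconvolution, fix the short component within each image and read the long one.

Now do two subtractions for every cell and region. Indented minus baseline gives loading. First frame out minus last frame in gives withdrawal. If that is positive, do not fit it as relaxation. Ask whether it exceeds drift in untouched cells and creep in cells left indented for the same total time. Then compare drug with vehicle for each probe.

Finally, the dye reports lipid packing, so it cannot prove a mechanical cause, and the evidence for this pattern is slim. Measure the size and duration of the rise in your own pilot.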